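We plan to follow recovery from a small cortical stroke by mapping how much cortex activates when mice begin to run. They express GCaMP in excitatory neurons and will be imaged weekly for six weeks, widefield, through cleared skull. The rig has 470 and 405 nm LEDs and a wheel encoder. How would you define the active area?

You would be counting bright pixels as one thing in tissue where several things set the brightness. Whenever that happens, the map can include territory that belongs to something else. Insect anatomists face this with the elastic protein resilin: adjacent cuticle shares its blue fluorescence, so outlining everything blue tends to exaggerate it.

Your extra contributor is blood, which absorbs both excitation and emitted light. Through cleared skull, mice with no calcium indicator can show a fast fluorescence rise at running onset, followed by a slow decline. Constriction of overlying vessels is a plausible, unconfirmed explanation for the rise. A simple threshold could overstate active area, and I'd suspect that vascular healing could pass for neural recovery.

Your 405 nm channel can't be relied on to remove this, so define activation against GFP-only mice with the same expression pattern, stroke, surgery and imaging schedule. Correct both groups identically and compare onsets at similar speeds each week. Count a region only where its response clearly exceeds the control, bootstrapping mice and then onsets. If feasible, fit both groups with glass windows. Glass largely abolishes the fast artifact, but the slow one remains, so keep the controls.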